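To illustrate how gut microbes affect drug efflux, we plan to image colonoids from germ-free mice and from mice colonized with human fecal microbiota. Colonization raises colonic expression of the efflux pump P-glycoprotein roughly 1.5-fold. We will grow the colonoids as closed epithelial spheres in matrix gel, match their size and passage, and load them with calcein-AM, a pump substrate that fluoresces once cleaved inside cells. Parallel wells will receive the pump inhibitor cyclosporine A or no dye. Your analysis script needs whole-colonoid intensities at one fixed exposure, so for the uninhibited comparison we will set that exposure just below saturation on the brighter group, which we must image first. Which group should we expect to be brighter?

In a flat culture, more P-glycoprotein means less calcein, because the pump returns the uncleaved dye to the medium. Your spheres are arranged differently. The pump sits on the apical membrane, which faces the sealed lumen, while dye enters from the outside. Pumping therefore moves dye deeper into the object you are measuring.

That compartment is large. In a sphere 200 µm across with a wall 10 µm thick, the lumen takes up 0.9 cubed, or about 73%, of the volume. Even at a third of the cellular concentration, it would hold nearly half of the total dye.

The exported ester is not fluorescent, however, so its fate matters. If it stays intact, it accumulates and diffuses back into the cells, and any germ-free advantage should shrink as loading continues. But colonoid lumens collect shed cells and their esterases, which can convert it to charged calcein that remains trapped. Stronger pumping then lowers the free ester inside the cells, draws more from the bath, and adds fluorescence to the lumen. The wall could be dimmer while the whole sphere is brighter.

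Size is unlikely to reverse this, since a 15% diameter mismatch would change volume by about 1.5-fold, but you are matching sizes. Fading of the microbial effect during culture could narrow the gap, though it should not flip it. Even if the expression difference survives fully, I would expect a brightness ratio below 1.5, because cleavage within the cells contributes signal in both groups. That is still enough to risk clipping if you expose for the wrong group.

Expect the colonoids from colonized mice to be brighter, and image them first. I am only moderately confident, since brief loading or little luminal esterase could leave the groups similar or slightly reversed. Before fixing the exposure, take a quick look at one spare well from each group, so that a reversal cannot saturate your real images.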